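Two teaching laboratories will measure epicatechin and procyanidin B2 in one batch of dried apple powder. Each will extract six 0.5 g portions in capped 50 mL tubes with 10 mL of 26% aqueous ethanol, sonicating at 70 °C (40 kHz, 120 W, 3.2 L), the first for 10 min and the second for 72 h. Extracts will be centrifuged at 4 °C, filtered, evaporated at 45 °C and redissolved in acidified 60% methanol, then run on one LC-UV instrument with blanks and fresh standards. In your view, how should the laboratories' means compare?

Each mean reflects how much compound leaves the powder and how much then survives. Epicatechin and procyanidin B2 are small and readily soluble in hot aqueous ethanol, so at 20 mL per gram, ten minutes of sonication should recover most of the freely extractable material. The short extraction may be somewhat incomplete, but with a powder there is probably only a modest amount left to gain.

Survival is the larger issue, because 72 hours is 432 times the exposure. Both compounds contain oxidisable catechol groups, and each capped tube holds roughly 40 mL of air, far more oxygen than is needed to consume them. Days at 70 °C also allow epicatechin to epimerise to catechin, and B2 to epimerise or split at its interflavan bond. Any radicals from cavitation add to these losses. Ethanol scavenges some radicals and the apple's acidity slows oxidation and epimerisation, but neither is likely to protect the compounds for three days. Cold centrifugation and acidified methanol come too late, while blanks and fresh standards cannot reveal losses inside the extraction tubes.

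There is also an opposing reaction. Apple contains larger procyanidins whose slow cleavage in warm, mildly acidic solution can release epicatechin and dimers. This could offset part of the loss, particularly for epicatechin, although the released molecules face the same degradation. It makes the size of the difference hard to predict and the direction less certain for epicatechin than for B2.

The 72-hour laboratory should most likely report lower means, probably substantially lower for B2, with browner extracts and extra or enlarged product peaks. The two sets of results should not be treated as equivalent measurements of the powder, and the 10-minute values should be closer to its original extractable content. Both laboratories should adopt the same short extraction, chosen from a time course of about 5 to 60 minutes and checked by spike recovery.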